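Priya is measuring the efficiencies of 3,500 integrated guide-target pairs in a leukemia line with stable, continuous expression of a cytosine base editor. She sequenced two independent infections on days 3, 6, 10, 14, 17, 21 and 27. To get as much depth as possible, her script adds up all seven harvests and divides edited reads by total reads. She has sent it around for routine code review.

The script should choose its days before adding anything. The first harvests may catch editing still rising. The last may catch it falling, even though edits are irreversible, because cells with weak editor activity can outgrow the others. Ample coverage offers no protection against that, and including such samples gives lower, noisier estimates.

Priya should filter for guides with at least 100 reads in each compared sample, then graph average C-to-T conversion at positions 4–8 by day. Alongside it she needs replicate correlations at each position and correlations between days. The samples to keep form an unbroken run near the maximum with good agreement of both kinds.

She can expect roughly days 10–17, with trouble possible from about day 21. That expectation has been examined in only one cell line, so she should retain later days if hers stay steady.

The sums should cover only that run, separately for each infection, guide and position. After checking correlation and mean squared differences, she can merge infections and divide by each guide's correctly paired fraction from an early sample.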